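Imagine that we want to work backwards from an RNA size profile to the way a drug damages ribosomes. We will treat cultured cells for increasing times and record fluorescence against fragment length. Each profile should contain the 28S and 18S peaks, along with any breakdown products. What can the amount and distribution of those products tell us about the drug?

Electrophoresis sorts molecules by length. Fragments of many lengths therefore form a smear, and fragments sharing a few lengths form bands. Both represent broken RNA, so a measure of degradation should count both:

Score = total abnormal area, including diffuse signal / (28S area + 18S area).

Use doses leaving more than 5 ng/µL of RNA, and divide each score by that of its matched control.

Length, however, does not record what caused a break. The profile reflects the drug, the state of the culture and the handling together. Intact controls and degradation that rises with exposure argue against handling. They cannot exclude infection, which treated and untreated flasks would share and which can alter the response itself. Mycoplasma does exactly this in doxorubicin-treated A2780 cells, the one system where the effect is established, giving a few sharp bands instead of a smear.

It follows that we need an independent measurement, and a cheap one exists. Run a Mycoplasma PCR on the source culture with positive and negative controls. If it is negative, reason from the profile. If it is positive, repeat in never-infected cells and reason from theirs.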